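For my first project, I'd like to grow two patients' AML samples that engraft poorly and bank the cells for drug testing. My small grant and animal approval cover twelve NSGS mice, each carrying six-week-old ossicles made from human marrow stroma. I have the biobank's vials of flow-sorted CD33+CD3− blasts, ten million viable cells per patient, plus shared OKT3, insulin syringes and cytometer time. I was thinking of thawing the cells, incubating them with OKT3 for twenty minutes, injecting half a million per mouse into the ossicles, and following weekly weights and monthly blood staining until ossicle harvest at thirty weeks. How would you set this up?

Your material fits the design: six mice per patient uses three million cells, leaving room for thawing losses. Injecting directly into human stroma also spares poorly engrafting blasts the need to home, and insulin syringes waste little of a small dose.

OKT3 can activate T cells as well as mark them for clearance, but your sort should have left very few, and the blasts lack its target. Since even a few could expand over thirty weeks, the incubation is reasonable insurance. The CD33 sort may have excluded some primitive leukemic cells, but most AML stem cells express it, and you cannot undo that selection anyway. Leftover sorting antibody could promote some clearance, though I doubt it matters much with local injection into such immunodeficient hosts.

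The mice concern me more. Their human SCF, GM-CSF and IL-3 support leukemia, but also drive normal progenitors toward macrophages and mast cells. Residual normal or preleukemic cells can pass a CD33 sort, and their progeny will stain for human CD45 and CD33 just as blasts do. With weak leukemias and a long experiment, you risk banking a convincing graft that is not the patient's disease. I cannot say how likely that is for these samples, but it would undermine every later drug test. Such cells can also cause inflammatory wasting, which your weekly weights should help catch. Negative blood staining is less informative, because a graft can stay within the ossicles.

I would run it as you propose, with six mice per patient, OKT3 and harvest at thirty weeks, or earlier at your approved welfare endpoints. Freeze each mouse's cells separately, and test a small aliquot of the human fraction for the patient's leukemia-defining mutation or fusion, avoiding reliance on DNMT3A or TET2 alone. Release for drug testing only those harvests whose variant level shows they are predominantly leukemic.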